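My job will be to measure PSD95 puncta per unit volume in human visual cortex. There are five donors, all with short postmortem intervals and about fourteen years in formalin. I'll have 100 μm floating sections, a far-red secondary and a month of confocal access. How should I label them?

A density assumes that my probe samples the whole volume, yet it has to work inward through tightly knit material. Anything sheltered from a probe reads as zero. I remember that the dye used to flag dead Halobacterium cells overlooks some of them, probably partly because their surface protein layer keeps it out.

For me, the shelter would be fourteen years of cross-links. PSD95 can stain weakly and shallowly in such tissue after 72 hours, plausibly from slow diffusion or depletion. I'd report too few synapses and might blame epitope loss.

The microbiologists loosen their barrier, but here changing the antibody solution is often enough, so I'll skip retrieval and clearing. I'll use the hood's ultraviolet lamp for 18–24 hours first, since autofluorescence would swamp dim puncta. After Triton and blocking come three 72-hour rounds of fresh primary, at 1:200 and 4 °C, then two two-hour rounds of secondary. This thickness is less well supported, so I'll spend the first eleven days on a pilot and check that signal doesn't sag at mid-depth.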